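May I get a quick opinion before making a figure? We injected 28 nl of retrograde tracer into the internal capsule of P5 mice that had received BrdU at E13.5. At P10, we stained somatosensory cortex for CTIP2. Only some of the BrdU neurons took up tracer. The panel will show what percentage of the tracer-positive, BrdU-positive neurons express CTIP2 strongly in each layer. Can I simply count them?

Yes, count them as planned. Small capsule injections mislead when untraced cells are declared intra-telencephalic, which misassigns the non-callosal E12.5 cohort and calls for early callosal tracing instead. Your denominator contains only positively traced neurons from one birth date, so that error cannot enter.

Confirm the injection sites and set your CTIP2 threshold before scoring. For each mouse and layer, divide triple-positive cells by all cells containing both tracer and BrdU. Plot the animals individually with their mean, and state in the legend that the values describe traced E13.5-born neurons.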